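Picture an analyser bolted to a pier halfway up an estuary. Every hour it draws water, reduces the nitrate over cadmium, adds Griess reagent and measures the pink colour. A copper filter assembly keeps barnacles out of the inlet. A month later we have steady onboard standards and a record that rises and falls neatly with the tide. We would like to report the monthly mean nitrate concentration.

Before you average anything, ask what the sample touched that the standards did not. It touched copper, and that can cost you anywhere from a fifth to nine tenths of your signal while leaving convincing tides.

Thiols and chloride in estuarine water seem to hold leached copper as copper(I), which destroys the diazonium intermediate before it becomes dye. That mechanism is inferred, but you can check the loss yourself.

Take fresh estuary water at several salinities. Run replicates through the copper inlet and an entirely plastic one, letting the water stand as long as it does in service. Percentage bias is 100 × (copper reading/plastic reading − 1). Does it exceed your replicate scatter?

Please remember that the choice of water decides this test. Clean standards lack those thiols, and cadmium systems tolerate copper(II) spikes, so both will falsely reassure you.

Nor can one correction factor rescue your mean, because the loss tends to grow with salinity. Fit a polymer filter in plastic, change it regularly, and verify the new record against simultaneous bottles filled away from the inlet.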